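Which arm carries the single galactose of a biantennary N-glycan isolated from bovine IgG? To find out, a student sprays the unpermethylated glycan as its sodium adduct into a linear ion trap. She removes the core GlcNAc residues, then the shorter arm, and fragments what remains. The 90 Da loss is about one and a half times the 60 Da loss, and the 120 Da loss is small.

Does the leading 90 Da loss establish a 1→3 linkage?

No. That requires at least five times each of the other two losses.

Must the sample then be a mixture?

No. A 1→6 linkage normally gives 60, 90 and 120 Da losses near 5:3.5:1, but gives about 4:6:1 when the 3-arm is removed last. Her spectrum fits a longer 6-arm.

How can she check?

She should restart from the intact glycan and remove the core last, expecting about 5:3.5:1. These empirical ratios also need verifying with a standard on her instrument.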